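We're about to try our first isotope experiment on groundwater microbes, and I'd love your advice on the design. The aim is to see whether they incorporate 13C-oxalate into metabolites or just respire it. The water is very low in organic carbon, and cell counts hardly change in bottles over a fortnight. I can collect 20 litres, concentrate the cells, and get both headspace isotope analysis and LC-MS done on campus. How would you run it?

I'd run sealed bottles of concentrated cells with a small oxalate dose, measuring label in CO2, metabolites and protein. Cells can label metabolites without dividing, so your main risk is too little biomass.

1. Check detection first. At 100,000 cells per mL, 20 litres holds only tens of micrograms of cell carbon. Extract an unlabelled trial sample and see how many cells give a measurable glutamate M+1 peak, then let that set the bottle count.
2. Concentrate about 50-fold by tangential flow, or gently on 0.2 µm membranes, and recount. That gives twelve 30 mL portions for 60 mL serum bottles. Keep them in their own water, dark, at aquifer temperature and oxygen level.
3. Give six bottles about 50 µM uniformly labelled oxalate, three unlabelled oxalate, and three unlabelled oxalate plus 13C-bicarbonate. The last set matters because respired label can be refixed. Add a killed control with tracer using the leftover concentrate. In hard water, drop to 10 µM to limit calcium oxalate precipitation.
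4. Sample headspace at 0, 6 and 24 hours, then every day or two. Acidify small liquid samples in sealed vials too, since much of the CO2 stays dissolved. Warn the facility that these are enriched.
5. Harvest three tracer bottles when roughly a quarter of the label has been respired, and everything else as respiration slows, or at two weeks. Filter quickly and extract in cold 40:40:20 acetonitrile, methanol and water, including a blank filter.
6. Target glycerate, glycine, serine, alanine, malate, aspartate and glutamate. Hydrolyse the residue in 6 M HCl at 110 °C overnight for protein amino acids.

Early M+2 glycine or multiply labelled glycerate, beyond what the bicarbonate control predicts at matched inorganic enrichment, is good evidence of assimilation. Labelled CO2 with well-measured but unlabelled metabolites means mainly respiration.

If biomass is too low for LC-MS, use one harvest and send cells on precombusted glass fibre filters, acid-fumed to remove carbonate, for bulk EA-IRMS, which detects much smaller enrichments.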